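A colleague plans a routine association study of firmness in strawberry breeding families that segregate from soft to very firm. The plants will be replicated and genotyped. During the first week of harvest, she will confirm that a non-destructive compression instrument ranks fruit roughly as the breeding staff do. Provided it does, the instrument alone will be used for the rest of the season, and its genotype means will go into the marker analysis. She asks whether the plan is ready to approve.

The plan needs one substantial change, which is to keep the staff scoring fruit throughout the season. Her first-week check could be passed by an instrument that goes on to detect no associations. In families of this kind, compression readings correlate positively with trained assessors' scores and distinguish genotypes, yet miss markers that the scores reveal. With only instrument data at the end of harvest, she would have nothing to fall back on.

It isn't established how widely this applies across populations and testers. Her acceptance test should therefore measure genetic signal in her own plants.

In the revised protocol, staff are trained to shared nine-point scales for skin (fragile to strong) and flesh (soft to firm). These stay separate, and an overall texture rating is no substitute, since it can find nothing where firmness scores succeed. A workable sample is three ripe primary or secondary berries per plant, where available, from each of five replicate plantings. Every berry is read on the instrument and then scored, all on its picking day. Date and assessor go on the record, as skin scores vary between people despite training.

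She should fit one mixed model per trait, test date, assessor and block by likelihood ratio, and use adjusted genotype means weighted by replication.

The new acceptance test has two parts. She should compare broad-sense heritability, H² = Vg/(Vg + Ve/r), using genotypic variance Vg, residual variance Ve and r replicates. She should also compare the correlation of genomic predictions with held-out means across 100 random 80:20 training and test splits. Weak results all round would call for a look at replication and the range of firmness.

I would approve the plan with both hand scores as primary traits, and with the instrument secondary unless it matches them on both parts of that test.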